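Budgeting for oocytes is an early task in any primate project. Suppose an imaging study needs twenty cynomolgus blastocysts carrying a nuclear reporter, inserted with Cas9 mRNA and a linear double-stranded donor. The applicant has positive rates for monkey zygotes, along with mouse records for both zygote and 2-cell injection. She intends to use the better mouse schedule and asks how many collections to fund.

Multiplying the monkey rate by the mouse 2-cell gain would leave the project short of embryos. Cynomolgus knock-in works best in zygotes, much less well at two cells and worst at four. Budget for zygote injection, dividing twenty by the positive blastocysts per injected zygote, then by the usable zygotes per collection, and rounding up. Seek savings through transient POLQ knockdown with CasRx, which restrains a rival repair pathway. Because both recommendations rest on few loci, pilot your own target before counting on any savings.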